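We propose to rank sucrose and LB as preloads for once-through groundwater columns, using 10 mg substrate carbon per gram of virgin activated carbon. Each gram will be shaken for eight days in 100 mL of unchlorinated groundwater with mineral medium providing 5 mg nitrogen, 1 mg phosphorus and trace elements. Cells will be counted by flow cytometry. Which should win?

Comments. One might fear that disinfectant will kill the inoculum, but this water is unchlorinated.

A closed vessel is standing in for a replenished one, and finite rations can make a good treatment look bad. Early-weaned mouse pups on low-protein gel look stressed by separation, possibly through malnutrition. Likewise, plain groundwater flasks favour LB, probably because sugar-fed cells run out of minerals that a column would keep delivering.

That requires a shortage. Your sugar calls for about 1.2 mg nitrogen and 0.26 mg phosphorus per gram, and the medium supplies roughly four times both. Expect sucrose to lead, as it does under flow, and proceed.

1. Load for 24 hours, using 24 mg per dry gram for sucrose.
2. Rinse and incubate as drafted.
3. Sonicate all samples identically on day eight, count, and adopt the winner, provided that eight days of column flow will also bring each gram roughly the nitrogen and phosphorus estimated above.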